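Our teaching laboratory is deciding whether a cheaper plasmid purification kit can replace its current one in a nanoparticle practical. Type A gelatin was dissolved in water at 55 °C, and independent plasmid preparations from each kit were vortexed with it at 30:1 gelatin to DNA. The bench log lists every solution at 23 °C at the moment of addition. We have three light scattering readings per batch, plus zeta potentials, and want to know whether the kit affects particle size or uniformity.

The size of gelatin and DNA particles depends on how warm the solutions are when they meet. Assembly at around 55 °C makes them much larger and more variable, which could obscure or mimic a kit effect if some tubes received gelatin fresh from the bath. The log places all additions at 23 °C, so that concern does not apply. Room temperature is a reasonable mixing condition, and any gain from using 37 °C is too uncertain to justify starting again.

A standard two-group comparison will therefore be used. Repeat instrument readings will be averaged, with each independent plasmid preparation counted as one observation. We will estimate the difference between kits in mean diameter and in polydispersity index, giving Welch 95% confidence intervals. Zeta potential will be reported alongside them, because a shift toward neutrality could explain any clumping.

The cheaper kit will be accepted if both intervals fall within tolerances set by the instructors before analysis. The model needs no temperature term, and all batches remain eligible.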